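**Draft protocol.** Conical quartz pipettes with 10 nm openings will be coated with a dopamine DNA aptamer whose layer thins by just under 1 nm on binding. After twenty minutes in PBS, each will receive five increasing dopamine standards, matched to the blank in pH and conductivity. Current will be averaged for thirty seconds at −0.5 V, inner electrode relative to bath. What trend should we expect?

**Comments.** Solution differences often produce false trends, but matching pH and conductivity addresses that.

The draft relies on a structural change having one electrical consequence. Where it has two, of similar size and opposite sign, the output can stay constant throughout a successful experiment.

A thinner layer holds its charge more densely, favouring current at negative bias, but probably passes ions less readily. Expect little trend at −0.5 V, which could be mistaken for an inactive aptamer. On the low-current branch the same two changes both reduce current, so read the sensor there:

1. Sweep both polarities in PBS, confirming that the positive current is roughly a third of the negative in magnitude.
2. Repeat the sweep for every standard, including on a scrambled-sequence pipette, which should not respond.
3. Calibrate fractional change near +0.5 V, expecting current to fall as dopamine rises, by something like 10% at the plateau.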